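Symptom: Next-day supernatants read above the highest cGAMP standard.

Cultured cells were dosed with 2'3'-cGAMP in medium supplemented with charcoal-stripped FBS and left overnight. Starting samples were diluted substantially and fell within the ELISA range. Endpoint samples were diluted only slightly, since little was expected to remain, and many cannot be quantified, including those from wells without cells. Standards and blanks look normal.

Rerun the endpoint samples at the dilution you used for the starting samples. Unless the cells provide active ENPP1, most of the dose is probably still there.

A light dilution makes sense with ordinary FBS, whose soluble ENPP1 breaks down cGAMP. Charcoal treatment is aimed at small lipophilic molecules, so it seems that the enzyme should be unaffected. Nevertheless, stripped FBS can lack this activity, and planning for heavy loss can leave samples at least ten times too concentrated.

Calculate the dilution factor as expected concentration divided by the curve's midpoint. Use the input as the expected concentration for cell-free, ENPP1-negative and fully inhibited wells. For example, a 90 ng/mL dose and a 3 ng/mL midpoint require 1:30. Where cells express ENPP1 or their status is unknown, load a less diluted aliquot as well.

Once readings are on scale, check that the cell-free endpoint is close to its starting value. Repeat that check whenever the lot changes, because the observation comes from a single commercial product and its cause is unknown.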